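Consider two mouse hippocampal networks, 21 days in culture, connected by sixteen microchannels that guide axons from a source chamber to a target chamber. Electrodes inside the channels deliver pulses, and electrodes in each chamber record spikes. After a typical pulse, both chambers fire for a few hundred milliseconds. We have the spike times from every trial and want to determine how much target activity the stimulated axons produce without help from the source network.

Begin with what one pulse does.

1. It launches spikes in both directions. Forward spikes excite the target. Backward spikes excite source synapses and can ignite a burst, which sends more input forward.
2. The wanted input thus requires excitable axons and working target synapses. The unwanted input requires both of these plus working source synapses.
3. Source synapses are the requirement unique to the unwanted input, so block them. Use CPP and CNQX, starting at 50 µM each, to cover NMDA and AMPA/kainate receptors.
4. TTX attacks excitability, which both inputs require. It would work only if kept away from the stimulated segments, and calculated flow may not hold in channels full of axons. Expect that you could lose around nine tenths of evoked responses. The target generates its own spontaneous firing, which therefore cannot expose the loss.
5. Antagonists spare conduction, so they need only be kept out of the target chamber. The opposing pressure is ΔP = ρgΔh, or about 10 Pa per millimeter. Set the target surface 2 mm higher for about 20 Pa, judging by height because well shapes vary.
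6. Verification requires a reference. Before dosing, deliver 200 biphasic pulses of ±800 mV, 260 µs per phase, every 3 seconds. Repeat them after dosing, omitting the first 20 minutes, and do likewise for a sham exchange.
7. Count spikes per electrode from 10 to 300 ms. Source responses should collapse and target responses should remain, perhaps peaking earlier. If both fall, look for antagonist leakage. Inspect the source for intrinsic and antidromic spikes, which need no synapses.
8. The remaining count includes target recurrence. Call a spike monosynaptic only if it is early, time-locked, and abolished by receptor blockade in the target.

Seepage in step 4 is inferred, and the evidence covers one device design, so let step 7 decide for your chips.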